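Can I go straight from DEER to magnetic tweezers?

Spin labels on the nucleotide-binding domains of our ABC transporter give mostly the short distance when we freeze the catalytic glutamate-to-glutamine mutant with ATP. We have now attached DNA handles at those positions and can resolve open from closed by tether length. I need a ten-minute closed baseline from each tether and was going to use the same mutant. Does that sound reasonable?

Best answer: A frozen distance distribution reports how many molecules are closed, and the same distribution can arise from closures lasting seconds or hours. Your mutant may reopen as quickly as wild type.

At your working force, with Mg-ATP and substrate present, measure closed occupancy and dwell time for the mutant, wild type with 1 mM orthovanadate, and untrapped wild type. Vanadate can fail too. Calculate τ as total closed time divided by openings. Accept a trap only if it clearly beats untrapped protein. For half your baselines to survive, τ must exceed roughly 870 seconds.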